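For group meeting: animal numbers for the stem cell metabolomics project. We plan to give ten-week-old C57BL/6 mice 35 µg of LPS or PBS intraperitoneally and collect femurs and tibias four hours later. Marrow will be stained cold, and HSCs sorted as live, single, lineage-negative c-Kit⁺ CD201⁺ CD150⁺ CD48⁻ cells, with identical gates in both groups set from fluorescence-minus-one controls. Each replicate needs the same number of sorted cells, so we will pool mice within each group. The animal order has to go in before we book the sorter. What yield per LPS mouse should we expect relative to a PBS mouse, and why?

Four hours is too short for division to expand the HSC pool, and I doubt death or mobilization would remove most of it that quickly. The true number of stem cells in the marrow should therefore be broadly similar between groups. The sorted yield, though, depends on whether those cells still fall inside the gate.

The familiar problem with LPS is Sca-1 induction, which this panel avoids. CD150 and CD48 should be comparatively steady this early, and although c-Kit can dim, I would expect a modest loss from that. That leaves CD201, which is often treated as the dependable substitute for Sca-1.

CD201 is the endothelial protein C receptor, however, and inflammatory signals both lower its expression on endothelium and trigger its shedding by ADAM17. HSCs can sense LPS and the TNF it induces, and shedding is fast enough to matter well within four hours. A 35 µg dose gives a strong systemic response, so I expect many HSCs to be CD201 low or negative at harvest. Cold staining cannot restore receptor already lost in the mouse. Fluorescence-minus-one controls only locate background, so identical gates will simply exclude those cells.

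This also affects the metabolomics, because the remaining positive cells may be a selected, less responsive subset. Pooling more mice would fix the cell count but leave that selection in place.

I therefore expect a severalfold lower yield per LPS mouse, mainly through loss of surface CD201. I am fairly confident of the direction and much less sure of the size. For budgeting I would assume about one fifth of the PBS yield, meaning roughly five LPS mice per PBS mouse, accepting that the yield could be lower still. Before placing the order, I would run two or three mice per group on an ordinary analyzer, counting cells with and without the CD201 gate, and let that ratio set the final numbers.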